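Delay passes for failure whenever we stop watching too soon. ACF, an enzyme that moves DNA's packaging proteins, can push a defective protein core past the middle of a DNA fragment. With little enzyme, the core seems parked there for hours, probably through slow equilibration, and further travel emerges over days.

Microbiologists face a similar illusion. The bare circle around an antibiotic disk can be empty at 20 hours and dotted with slow-growing survivors at 40. The mechanisms differ, but each early look conceals what the system can eventually do.

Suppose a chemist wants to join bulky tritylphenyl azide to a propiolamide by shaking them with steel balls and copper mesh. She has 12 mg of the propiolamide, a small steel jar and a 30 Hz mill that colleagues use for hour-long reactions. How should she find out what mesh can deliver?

An unwieldy newcomer is entering a fast routine, which risks its being dismissed before it has had time to respond. Her product is the late colony, and an hour's milling could wrongly condemn the mesh.

She also needs something neither biological case predicts. Sodium ascorbate, a salt of vitamin C, can boost this reaction even though metallic copper seems to need no reducing agent. The evidence is narrow and the explanation uncertain. Having checked her azide's heat and shock stability and removed leftover sodium azide, she should include one equivalent of ascorbate, moisten with dichloromethane, and allow 6–8 h. Conversion measured at 3, 6 and 8 h will tell her whether to go longer.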